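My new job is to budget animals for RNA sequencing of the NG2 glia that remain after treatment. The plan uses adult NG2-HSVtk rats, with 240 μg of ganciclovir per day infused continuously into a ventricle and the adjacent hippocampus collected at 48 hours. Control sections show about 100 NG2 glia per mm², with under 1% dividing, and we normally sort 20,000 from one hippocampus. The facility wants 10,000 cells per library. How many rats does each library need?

Most people would allow for a hefty loss, say 70%, and budget two rats at 6,000 cells each. That would leave me with nearly empty tubes. Survivors divide to fill vacancies, which apparently exposes almost all of them to the continuing infusion. I should assume over 99% loss by 48 hours.

Rats per library equals cells required ÷ (control yield × surviving fraction). Even at 0.01, that is 10,000 ÷ 200, or 50 rats, and probably more. This design is impractical.

At 24 hours, roughly 15% should remain, giving 3,000 cells per rat and about four rats per library. I will propose that, with a margin because day one is highly variable. A week at a low dose would probably just empty the tissue too.

Findings differ between labs, so I will first pilot the yield and count NG2/Olig2 double-positive cells on the infused side. The sort must exclude pericytes and debris. I will also warn the group that early inflammation may shape the expression profiles.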